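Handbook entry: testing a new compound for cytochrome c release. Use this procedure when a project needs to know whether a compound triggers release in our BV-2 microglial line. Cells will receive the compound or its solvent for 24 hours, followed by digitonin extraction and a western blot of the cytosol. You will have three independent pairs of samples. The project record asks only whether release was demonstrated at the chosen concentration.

The ordinary cytosolic blot suits this purpose. It can fail when the question is which of two lines releases more, as it does for wild-type and P2X7-low N13 microglia after a day of amyloid β, where mitochondrial loss is the better comparison. This procedure looks for release within a single line. Protein escaping from the cells could reduce a cytosolic increase but could not create one.

1. Seed matched dishes from one suspension, and give the controls the same final solvent concentration. This keeps density and solvent effects from being attributed to the compound.

2. At 24 hours, collect the cells, wash them in cold PBS and count them. Use equal numbers so that each sample meets the same amount of detergent per cell.

3. Extract on ice with protease inhibitors and a digitonin concentration titrated for BV-2 cells. The aim is to open the plasma membrane while leaving mitochondria intact, since excess detergent releases cytochrome c by itself.

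4. Pellet the permeabilised cells, then clear the supernatant at 10,000 × g for 10 minutes at 4°C. The second spin removes stray mitochondria.

5. Load equal amounts of cytosolic protein, with treated and control samples on the same gel. Include a lane of whole-cell lysate to show that the antibodies work.

6. Probe for cytochrome c, GAPDH and COX IV. GAPDH controls for loading, while COX IV reveals mitochondrial contamination. Prepare fresh extracts if COX IV appears in the cytosol.

7. Using unsaturated exposures, divide cytochrome c by GAPDH and compare each treated sample with its control. Look for agreement across all three pairs, because one rough extraction can produce a stray band.

8. Enter a flat result as "not demonstrated", since it does not rule out release. When clean cytosol shows a clear, repeatable rise, record that the compound triggers release.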